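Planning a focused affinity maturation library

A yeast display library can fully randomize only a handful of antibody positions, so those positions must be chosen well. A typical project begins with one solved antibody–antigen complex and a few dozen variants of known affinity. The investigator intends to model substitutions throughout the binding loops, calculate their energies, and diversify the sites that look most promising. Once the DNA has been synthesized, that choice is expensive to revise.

Select the model builder and the scoring function together before using either to choose sites. For the parent and every measured variant, produce about twenty structures with Rosetta and twenty with another builder, such as Modeller. Use a common template and identical minimization afterward. Prepare the structures as each fast score requires, average within variants, and correlate with ΔG = RT ln Kd. Compare the combinations by resampling variants, and verify the best on variants excluded from the selection.

The usual shortcut, comparing scores on one builder's output, can eliminate the most useful function. FoldX, for example, may correlate only half as well on one program's models as on another's. Starting near the true structure is no safeguard, and errors common to an ensemble can persist through minimization, side-chain repair and averaging. How widely so large an effect occurs is unknown, which is why each project should measure it.

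Scan the loops with the verified combination. Because even a useful score misjudges many substitutions, keep the library as varied as its capacity permits.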